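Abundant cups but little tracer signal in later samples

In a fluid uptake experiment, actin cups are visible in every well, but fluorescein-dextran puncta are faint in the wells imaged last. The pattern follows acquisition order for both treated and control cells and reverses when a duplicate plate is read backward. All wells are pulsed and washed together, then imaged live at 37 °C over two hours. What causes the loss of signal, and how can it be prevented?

The likeliest cause is quenching of fluorescein as the dextran moves into acidic compartments. Fluorescein has a pKa near 6.4 and loses most of its brightness at lysosomal pH. Because all wells are pulsed together, the last ones have had up to two extra hours of chase, and the reversed plate confirms that timing matters rather than position. Cups remain visible because the cells keep ruffling, now in tracer-free medium.

Some dextran may also be recycled out of the cells, and macropinosomes shrink and fuse, which changes puncta counts. Photobleaching is unlikely if each well is illuminated only when it is imaged.

To distinguish these, image a faint late well, add 20 to 50 mM ammonium chloride in pH 7.4 medium, and image again within a few minutes. Rapid brightening shows that the tracer is still there and was quenched. If recovery is only partial, clamp the pH at about 7.4 with 10 µM nigericin in high-potassium buffer and compare with an early well treated identically. Any remaining deficit in total intensity suggests real loss.

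For the next run, I would use a lysine-fixable 70 kDa dextran carrying a pH-insensitive dye such as tetramethylrhodamine. Pulse at 0.5 to 1 mg/ml for 15 to 30 minutes, wash three or four times with ice-cold PBS, and fix all wells together in 4% formaldehyde for 15 to 20 minutes. Avoid methanol and minimize detergent, since both can cost you signal. Check that your present dextran is fixable before trying this with it.

If you need live imaging, stagger the pulses and washes so that every well has the same chase time. This also lets you use your existing stock, although a treatment that alters endosomal pH could still masquerade as a change in uptake. Either way, interleave treated and control wells and measure integrated intensity per cell. Repeat the existing comparison, especially if the two groups were imaged in separate blocks.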